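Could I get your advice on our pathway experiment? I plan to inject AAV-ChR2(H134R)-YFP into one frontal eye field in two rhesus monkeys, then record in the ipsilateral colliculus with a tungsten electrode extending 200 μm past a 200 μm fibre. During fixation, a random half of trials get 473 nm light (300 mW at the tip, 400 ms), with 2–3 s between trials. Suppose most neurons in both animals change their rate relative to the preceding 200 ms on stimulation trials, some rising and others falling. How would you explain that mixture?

The tempting explanation is that excitatory frontal eye field terminals drive some collicular neurons directly and suppress others through local inhibition. That circuitry exists, but the inference requires terminal activation to be the only relevant difference between the light period and its baseline. Randomized unlit trials account for drift and anticipation during fixation. They cannot cancel anything the light itself does.

The main concern is heat. Delivering 300 mW through a 200 μm fibre gives about 9,500 mW/mm² at the tip, whereas ChR2 needs roughly 1–10 mW/mm². Each pulse carries 120 mJ, and blood absorbs blue light strongly. As a rough estimate, if only a tenth were absorbed in the nearest cubic millimetre, that tissue would warm by about 3°C before heat loss, with greater warming close to the tip, where the electrode sits. A degree or two can change firing, so the expected heating is ample, and tissue damage is possible. Because temperature alters potassium conductances, synaptic release and interneuron activity, rates can move in either direction. The same heating would occur in both monkeys, so their agreement does not help.

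Escaping blue light could also reach the retina and drive visual responses in the colliculus. This is a secondary concern if the implant and connectors are shielded and a masking light is used.

The mixture therefore cannot be credited to the pathway, and heating is the likeliest major cause, with any real ChR2 effect superimposed. The power should be reduced to a few milliwatts, up to roughly 10–20 mW in brief pulses, and the same protocol tested in opsin-free colliculus, ideally before injection, since the opposite side may receive some labelled fibres. Responses locked to light onset within a few milliseconds and absent without opsin would support pathway activation. Changes that build over tens to hundreds of milliseconds, decay slowly and occur without opsin would indicate heat.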